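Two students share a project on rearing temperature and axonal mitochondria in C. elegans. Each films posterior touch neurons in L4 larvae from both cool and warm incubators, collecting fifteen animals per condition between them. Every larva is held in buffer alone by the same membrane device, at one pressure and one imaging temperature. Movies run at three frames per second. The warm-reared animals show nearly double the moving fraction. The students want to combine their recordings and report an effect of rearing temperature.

**1. Does the way the worms were held undermine this comparison?**

No. That concern arises when groups differ in exposure to a paralytic, or when drugged animals are used to estimate an untreated baseline. In these neurons, 3 mM levamisole can roughly double the moving fraction while lowering anterograde speed. Here every larva was in buffer alone under identical restraint, so that cause is absent. The students can combine their recordings and analyze them normally, without a drug calibration.

**2. How should they turn the movies into measurements?**

They should agree on one axonal region and one duration, then score with the rearing labels hidden. A suitable cutoff for movement is at least 0.6 μm within five frames. Routine quality checks should show that stationary mitochondria stay below the cutoff and that faint moving ones are equally detectable in both conditions.

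Each larva contributes a moving fraction, which is its moving count divided by its total count. Its flux per hour per 100 μm is the moving count multiplied by 100, then divided by both the hours recorded and the micrometers examined. Speed and flux should each be given for the two directions, and reported separately from the fraction.

**3. How should they test and describe the difference?**

They should apply analysis of variance to the per-animal fractions, with rearing temperature as the factor of interest and student as a blocking factor. This works because each student filmed both conditions. Any additional pairwise tests need correction for multiple comparisons. Flux varies more, so its present variance should guide the size of any follow-up.

If the test supports the difference, they can report that warm-reared larvae had a larger moving fraction, giving the effect size and confidence interval. Their conclusion applies to this neuron type and stage under mechanical restraint.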